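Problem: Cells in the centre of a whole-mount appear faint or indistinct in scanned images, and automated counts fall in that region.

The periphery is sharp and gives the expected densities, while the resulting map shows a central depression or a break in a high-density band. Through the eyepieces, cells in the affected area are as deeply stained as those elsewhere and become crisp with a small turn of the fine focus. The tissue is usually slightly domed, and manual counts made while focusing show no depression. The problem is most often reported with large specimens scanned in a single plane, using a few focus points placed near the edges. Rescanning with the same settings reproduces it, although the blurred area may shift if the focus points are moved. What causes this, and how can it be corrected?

The centre is out of focus in the scan. Focus points near the edges define a plane that misses the top of the dome, so the software overlooks blurred cells. The normal manual counts show that the depression is an artefact.

Rescan with focus points across the whole specimen, roughly every 1 to 2 mm and closer over the dome. If blur persists, collect z-stacks at 1 to 2 µm steps spanning the cell layer. Count from an extended-focus image, or through the stack where cells overlap. Check several central fields against manual counts before rebuilding the map, and use manual counts there if rescanning is impossible.

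For future mounts, remove residual vitreous, lengthen the relieving cuts and weight the coverslip lightly while the mountant sets.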